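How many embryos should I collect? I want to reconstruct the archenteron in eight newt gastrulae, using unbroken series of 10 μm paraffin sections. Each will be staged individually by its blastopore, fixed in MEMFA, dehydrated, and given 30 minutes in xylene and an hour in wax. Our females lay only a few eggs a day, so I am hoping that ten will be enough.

Mixed ages would normally worry me with staggered laying, but individual staging covers that. Your margin, though, assumes occasional accidents, while every specimen shares a dense interior and a brief solvent change. If packing slows that change, embedding can fail in the same place every time, and extra specimens will hardly help.

Newt yolk may hold back alcohol and exclude wax, so you could lose the archenteron floor in most of your ten.

Settle the clearing before the number. In early Xenopus embryos, yolk is a reason to extend xylene despite its brittling reputation: overnight treatment reportedly improves sections, probably by completing the exchange. For newts this needs checking. Dehydrate a few spares in ethanol and then isopropanol, clear half for 30 minutes and half for 12–16 hours, and infiltrate all for one hour at 65°C. Compare intact sections per embryo, choose the better schedule, and let its yield of complete series set your collection target.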